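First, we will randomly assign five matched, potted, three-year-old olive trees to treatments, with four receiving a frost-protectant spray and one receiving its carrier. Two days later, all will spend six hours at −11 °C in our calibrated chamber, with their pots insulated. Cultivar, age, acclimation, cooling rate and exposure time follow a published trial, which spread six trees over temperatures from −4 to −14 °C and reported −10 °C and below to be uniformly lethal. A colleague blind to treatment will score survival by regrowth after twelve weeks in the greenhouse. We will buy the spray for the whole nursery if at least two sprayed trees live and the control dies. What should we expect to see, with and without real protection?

Random assignment, a carrier control and blind scoring deal with biased allocation and judgement, and a calibrated chamber makes a wrong exposure unlikely. What matters more is whether an unprotected tree must die at −11 °C.

Six trees spread from −4 to −14 °C means that only about three experienced the supposedly lethal range, some at temperatures well below ours. Even three deaths at exactly our temperature would occur one time in eight if half of all trees survived. Matching that protocol therefore gives us little assurance of uniform death.

The cold also has to reach every tissue capable of regrowth. Moist compost releases heat as it freezes, and insulation slows its loss, so over six hours the roots and buried crown could stay much warmer than the air. Olives resprout readily from the base after losing their tops. A tree could thus count as alive at twelve weeks without the spray having protected anything.

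Suppose the spray is useless and each tree has an even chance of surviving. At least two of four sprayed trees live with probability 11/16, and the control dies half the time, so we buy in 34 percent of trials. Even at 20 percent survival, we buy about 14 percent of the time. Now suppose real protection raises survival from 50 to 90 percent. Enough sprayed trees almost always live, but the lone control survives half the time and blocks the purchase. Buying in 50 rather than 34 percent of trials barely separates an excellent product from a useless one.

Without protection, then, we could well see some survivors, especially basal resprouters, and with protection we should see more, quite possibly alongside a living control. The true survival rate is uncertain, but we can be sure this rule cannot safely justify the purchase. We should use about ten trees per treatment, frozen in mixed batches, and compare the proportions regrowing from the canopy, counting basal shoots separately.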